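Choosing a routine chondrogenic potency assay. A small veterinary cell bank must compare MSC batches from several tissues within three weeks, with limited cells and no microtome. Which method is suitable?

Use a small pellet culture, measuring sulphated glycosaminoglycan (GAG) with dimethylmethylene blue (DMMB) and normalising to DNA. It is quantitative, needs no sections and avoids differences in attachment between tissue sources.

1. At matched passage, seed 100,000 cells per well in polypropylene V-bottom 96-well plates and spin at 500 g for five minutes. Three induced and three control pellets need 600,000 cells.
2. Use high-glucose DMEM with ITS+, pyruvate, 40 µg/mL proline, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone and 10 ng/mL TGF-β3, omitting TGF-β3 from controls. Feed three times weekly for 14 days.
3. Rinse and digest overnight at 60°C in 125 µg/mL papain with cysteine and EDTA.
4. Read immediately after adding DMMB, at 525 nm against chondroitin sulphate standards. Dye at pH 1.5 limits DNA interference. Measure DNA in the same digest with PicoGreen.
5. Report GAG per pellet and per DNA, because cell loss can flatter the ratio.

Include a frozen reference batch of the same species in every run, and set acceptance limits for each species and tissue as results accumulate.

Without a fluorescence reader, Alcian blue micromasses with guanidine extraction are a cheaper, less precise alternative. Before extracting, check their edges at 20× for blue matrix between cells, since poor cartilage formers can stain strongly inside the cells, at least in monolayers. Add COL2A1 qPCR when you need evidence of cartilage identity, which GAG alone cannot establish.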